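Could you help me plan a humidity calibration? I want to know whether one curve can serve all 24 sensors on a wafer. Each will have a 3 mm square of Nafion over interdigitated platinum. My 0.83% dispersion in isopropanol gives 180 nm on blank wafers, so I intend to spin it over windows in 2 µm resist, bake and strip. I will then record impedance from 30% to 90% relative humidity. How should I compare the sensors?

The detail that catches my eye is the 2 µm resist under such a dilute dispersion. At about 0.3% solids by volume, your 180 nm represents 0.18/0.003, or 60 µm, of liquid. The squares may dry joined to the surrounding film and tear on stripping, and your calibration would then report damage as sensor variation.

First, remake the windows in 15–20 µm of AZ 4620, whose tall walls help divide the liquid while it is still mobile. Spin for 3–10 seconds at 750–1000 rpm and cure for 20 minutes at 120 °C in a convection oven. This is a working practice without a published comparison behind it, so try an offcut and settle the stripping conditions there.

Next, profile the squares, since wells may hold more than your blank wafers did. Record rims, gaps and bridges, and answer bridging by applying less Nafion.

Finally, step the intact sensors up and down through your humidity range at constant temperature. Fit a common curve to log impedance, leaving out each sensor in turn. Share the calibration only if the omitted sensors' humidity errors meet your tolerance.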